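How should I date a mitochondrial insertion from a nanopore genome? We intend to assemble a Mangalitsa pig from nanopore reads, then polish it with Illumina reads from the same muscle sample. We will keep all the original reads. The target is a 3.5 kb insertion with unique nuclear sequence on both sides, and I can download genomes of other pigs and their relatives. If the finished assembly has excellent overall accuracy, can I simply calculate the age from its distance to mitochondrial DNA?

Overall accuracy doesn't vouch for this locus. Some pig assemblies put certain insertions about 2% from the mitochondrial genome, against about 10% in most, making them appear five times younger. The leading explanation, still unconfirmed, is that assembly or correction substitutes true mitochondrial sequence.

1. Retrieve the locus by its flanks from many pig assemblies, ideally built in different ways. Two or three could all be outliers.

2. Align every copy to the same mitochondrial genome. If identities agree, move on to dating.

3. If yours is several points higher, or comparisons are scarce, take uncorrected nanopore reads running from unique flanks into the insertion. Build their consensus, since single reads are noisy. If it is more diverged than the assembly, try it first for dating. If it matches, accept the sequence, but never let an outlier alone date an event shared by all copies.

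4. Bracket the age by which related species share the insertion, treating absence from fragmented assemblies cautiously. Keep alignments over 150 bp, outside the control region.

5. For ages up to 10 million years and identity above 80%, reconstruct the group's ancestral mitochondrial genome. At sites where it differs from the modern one, find the fraction f where the insertion has the modern base. Calculate (1 − f) × T, where T is the ancestor's age.

6. Otherwise divide the Kimura distance to mitochondrial DNA by the sum of that segment's mitochondrial rate and the nuclear rate, about 2.2 × 10⁻⁹ per site per year. Computed pig ages often miss their brackets, so give both.

The poster follows up: "How much can I trust that consensus, and what if I can't get a decent one?"

It is a reasoned fix without a track record. Check that reads entering from either flank support the same bases, and see whether its identity lands near that of most assemblies. If anchored reads are too few or inconsistent, use the lower identity shared by many assemblies. If yours is the only value, report it as unverified alongside the species bracket.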